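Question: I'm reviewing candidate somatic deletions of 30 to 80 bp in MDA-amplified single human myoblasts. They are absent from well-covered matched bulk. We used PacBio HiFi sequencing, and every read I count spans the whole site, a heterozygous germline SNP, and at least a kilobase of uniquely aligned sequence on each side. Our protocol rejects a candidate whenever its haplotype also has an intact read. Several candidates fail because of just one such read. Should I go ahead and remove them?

Best answer: Yes, remove them. The thing to ask is whether a molecule carrying the deletion could have been scored as intact.

That happens readily with short reads. A read may cross the junction by only a few bases, and the aligner clips it incorrectly, forces it onto the reference, or puts it in the wrong place. With such data, a zero-exception rule discards something like 30% of real deletions. The remedy there is to accept one apparent reference read on the affected haplotype, accept no deletion reads on the other, and calibrate the required support cell by cell.

Every read you count, though, crosses the entire site with a long unique anchor at both ends. An accurate read missing 30 to 80 bases would show the gap plainly. If those bases are present, the amplified DNA really contained an intact molecule with that SNP allele, as you would expect if the deletion arose during amplification.

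Follow your protocol as written. Survivors still need your usual support and validation checks, since clean linkage alone cannot rule out a very early chimera.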